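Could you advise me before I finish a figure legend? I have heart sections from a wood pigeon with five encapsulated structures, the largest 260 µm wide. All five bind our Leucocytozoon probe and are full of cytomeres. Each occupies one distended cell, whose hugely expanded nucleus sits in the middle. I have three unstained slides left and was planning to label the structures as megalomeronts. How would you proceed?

Label them as megalomeronts and keep your spare slides. Extra work is needed when a large, walled structure shows no central body, because ordinary meronts crowded into a vessel can look the same. You would then stain for smooth muscle actin and seek a cellular lining, luminal erythrocytes and branches. The expanded nucleus you describe is the central body, and finding it within one distended cell settles the stage for all five. Mark it with an arrow, add a scale bar and report each diameter as usual.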